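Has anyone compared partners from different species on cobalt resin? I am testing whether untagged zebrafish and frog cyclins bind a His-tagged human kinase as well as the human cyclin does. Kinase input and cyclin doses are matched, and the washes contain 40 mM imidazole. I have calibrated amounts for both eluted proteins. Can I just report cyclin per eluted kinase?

Only do that if replicates show the same kinase recovery with each cyclin as with kinase alone. A bound partner can sometimes keep tagged protein on the resin during imidazole washes, so dividing by eluted kinase could shrink real species differences. How often this happens is unknown.

Otherwise, rely on your equal kinase input. Subtract what each cyclin leaves on kinase-free resin, then divide the fish or frog value by the corrected human value at that dose. Show eluted kinase separately, including the kinase-alone lane, and treat the comparison as semiquantitative.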